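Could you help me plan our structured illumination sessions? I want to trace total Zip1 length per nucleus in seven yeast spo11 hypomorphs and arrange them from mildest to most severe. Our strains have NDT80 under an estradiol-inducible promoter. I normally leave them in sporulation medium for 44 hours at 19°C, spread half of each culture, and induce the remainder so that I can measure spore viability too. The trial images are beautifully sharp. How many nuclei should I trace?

Trace at least 100 per sample, but change the strains first. Until you add estradiol, your cells are effectively ndt80 mutants. During such a long wait, weak Spo11 probably keeps cutting, and an allele that ordinarily yields rare Zip1 stretches can end up with them in most nuclei. Other alleles gain little, so you could measure the wrong order very precisely. Viability after release is no independent check, because the wait can rescue that too.

1. Make the seven alleles homozygous in isogenic diploids with native NDT80.
2. Follow each through meiosis at a steady 19°C, and collect when Red1-positive nuclei and synapsis peak.
3. Choose nuclei in the Red1 channel before viewing Zip1, keeping those with nothing to trace. Cover more slide area if necessary.
4. Alongside length, report the fraction with at least two Zip1 lines, and the share of those with lines throughout. A single line may be a polycomplex.
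5. Verify the order at adjacent times and against physically measured crossovers in unblocked cultures at 19°C.

Keep your present images for the separate question of which mutants can synapse when given longer.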